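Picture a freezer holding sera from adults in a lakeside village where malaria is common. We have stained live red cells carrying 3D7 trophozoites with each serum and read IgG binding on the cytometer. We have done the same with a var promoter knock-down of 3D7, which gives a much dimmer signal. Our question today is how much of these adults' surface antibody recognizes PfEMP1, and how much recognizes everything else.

You will want to call that dim signal "everything else." But turning down var transcription appears to leave some PfEMP1 on the cell, enough to explain perhaps half of the remaining binding. You would roughly double the importance of the other antigens.

So we need a cleaner baseline. A matched knockout of the trafficking protein SBP1 will serve. Lacking that, give the knock-down 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor, wash, and stain alongside mock-treated cells. Remember that dose! It generally cuts PfEMP1 while reportedly sparing RIFINs, which are cut at 1 mg/mL.

Subtract the uninfected-cell and malaria-naive backgrounds. With P as the mock parental signal and T as your new baseline, PfEMP1 accounts for (P − T)/P, and everything else for T/P. Quote the untreated knock-down comparison too, as a conservative PfEMP1 estimate.

The evidence here is limited and indirect, so look for a plateau across 0, 5 and 10 µg/mL, and blot to see that RIFIN and STEVOR survive. Digestion will not help with resistant PfEMP1, including some VAR2CSA types.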